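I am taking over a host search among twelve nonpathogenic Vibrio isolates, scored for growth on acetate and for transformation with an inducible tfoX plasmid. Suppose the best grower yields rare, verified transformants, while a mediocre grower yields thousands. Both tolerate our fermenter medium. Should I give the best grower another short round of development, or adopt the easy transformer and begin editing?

The choice would rest on one stripped-down condition. When a trait depends on something that the assay leaves out, the assay makes it look small. I remember that a mutant protein can withstand heat normally in buffer, and reveal its weakness only in a polymer solution mimicking the crowded cell, probably because crowding alters folding and self-association.

What does my assay leave out? TfoX replaces the chitin cue, but comEA, comEC and comM also need QstR, which often relies on quorum sensing. If the best grower makes too little, I could be abandoning my best host needlessly.

It gets another round, then, starting with tfoX-qstR co-expression ahead of any nuclease deletion. I will compare that operon with tfoX and empty vector, using 300 ng of donor with matched 3 kb arms and the easy transformer as a control. Rare transformants mark the likeliest responders, although a 100-fold rescue is only a possibility. I will choose after comparing log frequencies under each strain's best condition.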